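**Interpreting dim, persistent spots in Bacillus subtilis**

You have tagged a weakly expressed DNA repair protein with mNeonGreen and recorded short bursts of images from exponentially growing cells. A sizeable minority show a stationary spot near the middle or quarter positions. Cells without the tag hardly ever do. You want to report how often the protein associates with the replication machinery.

**Likely difficulty.** Untagged cells cannot reveal spots made by the tag. Unfused fluorescent protein can appear immobile in around 30% of cells, which may be your whole signal. That estimate comes from limited E. coli work, and other labs' findings vary, so check it in your strain.

**Procedure.**

1. Build the control that matters most. Remove the repair protein's coding sequence from the fusion, keeping mNeonGreen under identical transcription and translation signals. Compare brightness and growth. Each promoter needs its own control.

2. Find your detection limit by imaging tagged replisome subunits whose stoichiometry is known in this species. Note the smallest copy number that rises clearly above its fluorophore-only background. A single copy may not.

3. Prepare non-replicating samples by washing stationary-phase cells into salts. Confirm that they are not growing and that the replisome markers drop to background. Be cautious with temperature-sensitive mutants, since heat alone can reduce foci.

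4. Score stable and transient spots separately, using one rule for all strains, in independent experiments. Let f be the fraction of fusion cells with stable spots and b the fluorophore-only fraction. A gap of a few percentage points is usually within replicate variation. If the gap is convincing, and real and background spots arise independently, (f − b)/(1 − b) roughly gives the fraction with detectable specific foci.

5. Compare positions with chance, calculated as total window length divided by nucleoid length. Midcell and quarter-cell windows can cover most of the nucleoid, so background spots land there too.

**Decision.** Claim replication-associated binding only when the growing fusion strain exceeds both the fluorophore-only and non-replicating controls. An excess that survives without replication may reflect nonspecific DNA binding or slow diffusion. With no excess, report that binding was not detected at your calibrated limit. Fewer copies, brief visits, or binding at a minority of forks remain possible.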